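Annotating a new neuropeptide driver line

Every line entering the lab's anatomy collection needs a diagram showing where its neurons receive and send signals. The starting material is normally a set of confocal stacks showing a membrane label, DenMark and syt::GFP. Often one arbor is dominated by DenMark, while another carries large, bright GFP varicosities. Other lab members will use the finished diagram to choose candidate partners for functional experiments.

The customary approach labels the DenMark arbor "input" because it lacks syt::GFP, but this can overlook real output. In peptidergic cells, syt::GFP may chiefly mark dense-core vesicles. Bright varicosities elsewhere do not establish that it detects small synapses containing clear vesicles.

1. **Trace membrane-labeled single-cell clones.** Overlapping neurons can imitate one mixed branch.
2. **Add nsyb::GFP and peptide immunostaining in every region.** This matters most, because nsyb::GFP can reveal output where both peptide and syt::GFP are scarce. Keep DenMark or use Dscam17.1::GFP, since GFP::shal2 can miss fine arbors.
3. **Score input, synaptic output and peptide release separately.** One branch can do all three.
   - Dendritic marker and nsyb::GFP without peptide suggest input plus synaptic output.
   - All markers together suggest peptide release as well.
   - Peptide-rich swellings without dendritic marker suggest peptide output, often non-synaptic.
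   - Dendritic marker alone suggests input only after both vesicle reporters were tested. Otherwise, enter "output unresolved."
   - Faint, even label in primary neurites is probably transport.
4. **Examine disputed arbors by serial-section immunogold electron microscopy.** Require clustered clear vesicles or a dense bar facing a postsynaptic thickening, because classic T-bars may be rare. Include the stretches between varicosities, which also carry synapses.
5. **Adapt the preparation as needed.** If the antibody fails on sections, express a peptide with a proven antibody and check that its native projections can be told apart from yours. To capture exocytosis, incubate in 0.4% tannic acid for 30 minutes before fixing.
6. **Treat counts as minimums.** Peptide-based identification misses many peptide-poor profiles, and a few synapses cannot establish the proportion of output.

The reporters' preferences are inferred from staining in a single cell class. Some peptidergic neurons appear well polarized, so let step 2 guide the annotation of each line.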